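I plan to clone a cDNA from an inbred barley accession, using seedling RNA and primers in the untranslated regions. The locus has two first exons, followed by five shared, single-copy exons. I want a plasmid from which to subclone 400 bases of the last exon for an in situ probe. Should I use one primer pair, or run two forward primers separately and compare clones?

Best answer: You would be copying a mixture and picking from the products, which favours whatever copies most readily. Duplicated first exons with different 5′ untranslated regions can amplify so unequally that the forward primer decides the majority clone. That may well happen in your tube.

To mislead you, though, the competing transcripts must differ in the part you need. Your probe comes from a shared, single-copy exon in an inbred plant, so either winner supplies the same 400 bases.

Use one pair. Clone the product, sequence a few plasmids to confirm the probe region, and subclone from a clean one.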